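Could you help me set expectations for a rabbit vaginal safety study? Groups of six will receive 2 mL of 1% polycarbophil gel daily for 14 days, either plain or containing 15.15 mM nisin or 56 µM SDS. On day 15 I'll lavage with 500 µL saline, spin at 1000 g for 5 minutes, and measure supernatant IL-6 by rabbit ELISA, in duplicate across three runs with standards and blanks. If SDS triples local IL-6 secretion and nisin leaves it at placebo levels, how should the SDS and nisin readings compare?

If I imagine this study giving the wrong answer despite perfect standards and blanks, I land on the lavage matrix. Those controls contain no vaginal fluid or leftover gel, so they can't reveal IL-6 lost in the pellet or hidden from the antibodies.

Could SDS mask its own effect? I work out 56 µM as about 0.0016%, far below its micellar concentration and the levels that usually disrupt immunoassays. Leakage, protein binding and lavage will lower it further, so I dismiss that.

Polycarbophil is mucoadhesive, and some could remain and trap cytokine. But every group gets the same polymer, so a similar fractional loss would preserve the ratio. Nisin gives me more pause, since 15.15 mM is roughly 50 mg/mL of a cationic peptide that could bind the polymer and alter recovery. Still, sampling comes about a day after dosing, much of the dose will have drained away, and the spin should remove much of the polymer-bound remainder. To erase the contrast, nisin would have to inflate readings threefold, or SDS samples would have to lose two-thirds of their signal relative to the others. Neither seems likely from these residues in a washed ELISA.

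I would expect the SDS readings to be roughly three times the nisin readings, with nisin close to placebo, provided baseline IL-6 is within the quantifiable range. Variable lavage recovery will scatter individual values around that ratio. Spiking IL-6 into pooled lavage from each group would be a simple confirmation of comparable recovery.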